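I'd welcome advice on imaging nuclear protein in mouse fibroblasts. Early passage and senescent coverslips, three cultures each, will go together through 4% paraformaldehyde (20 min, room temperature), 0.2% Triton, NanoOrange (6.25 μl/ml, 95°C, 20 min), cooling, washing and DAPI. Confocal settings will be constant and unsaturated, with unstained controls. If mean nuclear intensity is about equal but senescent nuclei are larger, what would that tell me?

It would indicate that senescent nuclei contain more total protein at about the same concentration. Mean intensity in a confocal slice reflects retained protein per unit volume, so protein content has roughly kept pace with enlargement.

Paraformaldehyde can affect dye binding and protein retention, but to hide a real dilution it would have to favour the senescent nuclei substantially. Both groups are thin monolayers receiving the same 20-minute fixation, extraction and heating, so those effects should largely cancel.

To estimate the increase, subtract the matching unstained background and sum the signal through DAPI-defined z-stacks, since flatter nuclei gain more in area than in volume. Treat each culture as one replicate.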